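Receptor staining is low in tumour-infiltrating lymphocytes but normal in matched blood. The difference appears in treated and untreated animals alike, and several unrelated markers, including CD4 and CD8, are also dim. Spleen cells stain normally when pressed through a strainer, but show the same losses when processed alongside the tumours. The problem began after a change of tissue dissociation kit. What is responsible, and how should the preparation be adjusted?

The new kit's enzymes are almost certainly cleaving surface epitopes. The spleen control shows that processing alone reproduces the loss, and dim CD4 and CD8 are typical of dispase or similar neutral proteases, including those contaminating crude collagenase.

Go back to the old kit if you can. Otherwise, mince tumours into 1 to 2 mm pieces and digest in RPMI with 1 mg/mL collagenase D or IV and 50 to 100 µg/mL DNase I for 20 to 30 minutes at 37°C with gentle agitation. Quench with cold PBS containing 2% serum and 2 mM EDTA, strain at 70 µm, wash twice and keep everything cold. If you must keep the new kit, ask the manufacturer which component affects lymphocyte epitopes, and try it at a fifth of the usual amount or omit it.

Before using more tumours, split one spleen between mechanical preparation on ice, warm buffer without enzymes, the new kit and your replacement digest, sampling at 15, 30 and 45 minutes. Compare median fluorescence for your receptor, CD4 and CD8. Loss only with enzymes confirms cleavage. If the receptor also falls in warm buffer, the cells may be shedding it themselves, as happens with CD62L and human CD16, so include a metalloprotease inhibitor such as TAPI-1 at 10 to 20 µM. Choose the mildest condition that still gives a good tumour yield, since these inhibitors can also slow collagenase.

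If staining remains poor, try another antibody clone or dissociate mechanically, which works well for lymphocytes from soft tumours. Resting cells overnight can restore markers, but also changes their phenotype, so it is a poor way to measure receptor levels.

Keep a digested and an undigested spleen aliquot in every run. Treat receptor measurements and subset frequencies collected since the kit change as unreliable, even between treatment groups, because cleavage can hide a real difference.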